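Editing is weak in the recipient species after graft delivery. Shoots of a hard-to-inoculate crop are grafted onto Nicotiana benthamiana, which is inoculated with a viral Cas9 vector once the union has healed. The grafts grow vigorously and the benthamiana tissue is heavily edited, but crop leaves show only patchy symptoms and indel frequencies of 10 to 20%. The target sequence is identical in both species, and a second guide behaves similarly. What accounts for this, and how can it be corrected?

The likeliest cause is poor viral delivery into the scion, so try reversing the graft. Keep leaves and buds on a crop rootstock, inoculate the healed benthamiana scion, and sample symptomatic crop side shoots. With eggplant mottled dwarf virus, tobacco edits much better as the rootstock, probably through fuller infection. Other viruses and crops may differ, so test both orientations.

Compare vector levels and insert integrity by RT-PCR in both partners, alongside editing.

1. If levels are low in existing scions, remove mature crop leaves, cut back to force new shoots, and keep the benthamiana leafy but remove its growing tips. Sample the regrowth.
2. If the virus arrives but fades, suspect antiviral silencing or poor replication. Try 20 to 23°C, a silencing suppressor or a better adapted virus.
3. If the cargo is deleted, use fresh inoculum and graft with newly infected benthamiana to shorten its passage.

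Failing that, regenerate shoots from symptomatic patches, where editing is probably much higher, and genotype them. Raise about twice what leaf editing suggests, since infected cells may regenerate poorly.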